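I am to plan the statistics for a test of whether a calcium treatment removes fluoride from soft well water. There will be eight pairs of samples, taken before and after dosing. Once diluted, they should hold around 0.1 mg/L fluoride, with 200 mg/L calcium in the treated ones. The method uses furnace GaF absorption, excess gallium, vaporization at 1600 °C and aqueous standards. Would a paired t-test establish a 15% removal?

The test can only tell me whether readings differ, so I need to think about how they arise. The step that forms the measured molecule is being run hard, and I see no comparison with anything milder. Yields often turn downward when a treatment starts to remove what it creates. I remember that some bacteria show little mutation after strong ultraviolet exposure but plenty after weak exposure, probably because strong exposure kills the potential mutants.

For me the exposure is heat and the yield is GaF. At 1600 °C, this calcium level takes away about 20% of the signal, probably by tying up fluorine as CaF. Worse, only my treated samples carry that load. A useless treatment could appear to beat the target, and pairing would preserve the error in every pair.

I will therefore have vaporization set just high enough to form GaF well, around 1300 °C, where this calcium should have no effect. First we will scan both kinds of water and a standard from 1000 to 1600 °C, and pick a point just past the peak. Next we will confirm recovery of 0.1 mg/L fluoride with and without 200 mg/L calcium. Then we will measure the pairs by standard addition at that temperature, and I will run the t-test on those values.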